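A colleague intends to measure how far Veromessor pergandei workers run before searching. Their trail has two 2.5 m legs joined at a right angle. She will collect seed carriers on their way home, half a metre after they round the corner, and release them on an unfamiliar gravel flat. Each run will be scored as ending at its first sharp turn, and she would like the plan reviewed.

The endpoint suits this design. A first turn misleads when these ants are taken from the food end of an L-shaped trail, because they then turn roughly onto the remaining leg's bearing and scatter only later. Her ants will already have walked round the corner. From their capture point, the trail and the nest lie in the same direction, and there is no further leg to retrace. What remains is effectively a straight route, so she should go ahead and score search from the first sharp turn.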